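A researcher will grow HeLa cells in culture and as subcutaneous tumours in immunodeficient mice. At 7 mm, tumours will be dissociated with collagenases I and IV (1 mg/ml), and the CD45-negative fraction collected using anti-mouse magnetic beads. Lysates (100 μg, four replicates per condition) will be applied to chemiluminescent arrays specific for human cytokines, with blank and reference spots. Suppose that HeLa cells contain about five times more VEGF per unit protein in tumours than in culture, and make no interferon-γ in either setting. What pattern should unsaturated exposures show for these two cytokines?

The important detail is that the tumour cells are human, while every infiltrating cell is mouse. Magnetic depletion will leave a few leukocytes behind, and mouse fibroblasts and endothelial cells will remain because they are CD45-negative. Could residual natural killer cells, for example, supply a false interferon-γ signal? Their cytokine would have to be recognized by the array's human-specific antibodies, and mouse and human interferon-γ differ considerably. Host cells therefore mainly add undetected protein to the 100 μg load. If they supplied a fifth of it, a fivefold VEGF difference would read as fourfold, which leaves the pattern intact.

After blank subtraction and normalization to the reference spots, VEGF should be clearly stronger in tumour-derived lysates across the four replicates, at roughly five times the culture signal or somewhat less, given that these arrays are semiquantitative. Interferon-γ spots should remain at blank level in both conditions.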